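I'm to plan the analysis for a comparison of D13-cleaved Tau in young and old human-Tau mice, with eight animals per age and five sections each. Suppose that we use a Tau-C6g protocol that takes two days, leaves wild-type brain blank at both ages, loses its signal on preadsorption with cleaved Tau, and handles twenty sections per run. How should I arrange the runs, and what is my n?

I'll be turning stained cells into a measure of one molecular species. If an antibody also recognises something else in the tissue, replication just makes the wrong number more precise. Tau-C6g does this in paraffin sections at 1:100 after pH 9 retrieval, labelling mouse brain that lacks its epitope. That would send me to a denaturing blot with a Caspase-6-digested Tau standard, where negatives are inconclusive.

For that trouble to arise, though, the unknown target has to be visible under our conditions. It would show in wild-type brain, and this protocol leaves that blank at both ages. The signal also disappears on preadsorption, so both tests of usable staining are met.

I'll go ahead with four runs, each holding two young and two old animals, average each mouse's five sections, and compare ages with n equal to eight per group.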